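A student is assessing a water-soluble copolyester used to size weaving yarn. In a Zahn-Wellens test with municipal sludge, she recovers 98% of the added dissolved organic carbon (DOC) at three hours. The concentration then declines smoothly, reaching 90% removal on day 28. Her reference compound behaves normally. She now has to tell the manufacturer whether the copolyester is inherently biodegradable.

Measure oxygen uptake and DOC in the same bottles before making any claim.

**1. Why are her existing results insufficient?**

The three-hour sample tests only rapid sorption of the starting polymer. Fragments released later may bind to sludge or glass, giving a smooth decline without being mineralized. She can report 90% removal, adding that biodegradation was not distinguished from sorption and may be substantially lower.

**2. How should she obtain the biodegradation figure?**

She should incubate sealed bottles with CO₂ traps and ample headspace for 28 days, including blanks, reference controls and toxicity controls. The loading is 100–500 mg/L solids, at 2.5–4 mg per mg test carbon. Oxygen consumed in grams is 32ΔPV/(8.314T), using pressure drop in pascals, headspace in cubic metres and kelvin. Percentage biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand.

**3. How should she interpret disagreement between the readouts?**

Biomass formation normally leaves oxygen roughly 10–20 points lower. A much larger gap, with oxygen below 60%, suggests removal without mineralization. She should trust oxygen, then test suspect monomers and analyse residues.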